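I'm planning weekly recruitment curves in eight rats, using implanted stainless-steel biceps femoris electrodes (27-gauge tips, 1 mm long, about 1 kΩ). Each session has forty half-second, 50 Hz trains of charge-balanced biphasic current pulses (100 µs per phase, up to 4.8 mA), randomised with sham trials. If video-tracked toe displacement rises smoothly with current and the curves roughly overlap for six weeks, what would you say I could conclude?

From the muscle's side, each session brings at most 20 seconds of tetanic contraction, followed by a week of rest. That is too little to train it appreciably. Fatigue could build if strong trains came back to back, but rests of roughly 30 to 60 seconds should keep it small, and randomised order stops it from masquerading as a current effect.

The tissue at the tip could also suffer from electrode reactions. Your maximum is 0.48 µC per phase over roughly 0.013 cm², assuming the full millimetre is exposed, or about 37 µC/cm². That approaches the usual conservative limit for stainless steel, roughly 40 to 50 µC/cm², but the pulses are balanced and total at most 1,000 a week, so meaningful corrosion or injury is unlikely. A fibrous capsule will form, but any large effect on recruitment would shift your curves.

I would conclude that the implants give graded, reproducible control of evoked limb movement, with a functionally stable interface over six weeks under this schedule, provided the shams stay flat. Report threshold, slope and maximum displacement for each rat by week. The conclusion concerns movement, so muscle force and tolerance of heavy daily stimulation would need their own measurements.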